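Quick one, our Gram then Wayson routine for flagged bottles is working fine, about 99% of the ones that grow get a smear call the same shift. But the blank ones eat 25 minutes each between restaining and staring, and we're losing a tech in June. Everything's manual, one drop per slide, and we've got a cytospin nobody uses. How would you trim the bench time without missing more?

I'd keep both stains and put a limit on the reading, since the long search probably costs the most and finds the least. Aim for about 10 to 12 minutes per blank.

1. Make two thin smears when you first enter the bottle, dry them on a warmer and fix with methanol. The spare is then ready for Wayson.
2. Read each stain for three minutes by timer, using a set pattern that includes the thin edge. Restain only if the preparation is poor.
3. Check the growth curve. Reserve a second reader for bottles with a convincing rise or a positive companion bottle.
4. If both smears are blank, subculture, including an anaerobic plate, reload the bottle and move on. Repeat the smear if it flags again.

Watch those plates for yeasts. Wayson rescues faint Gram-negative rods much better than it does Candida, so yeasts may be your largest group of misses. This may vary by lab, so tally what grew from last year's double blanks.

Before June, run 30 to 50 blanks through the timed read, then finish your usual search and note anything found late. Misses will be rare, so also mix in blinded weak positives, including Candida albicans. If organisms turn up after the cutoff, lengthen it. Afterwards, track misses by organism group at each stain, since 99% overall can hide a weak spot.

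The cytospin is worth trying only if your misses prove to be sparse organisms. It concentrates blood cells and debris too, so broth usually needs dilution or lysis, which adds handling. If you can borrow a fluorescence microscope, acridine orange in place of Wayson is the better upgrade because you can screen quickly at 400x, and it may catch more yeasts.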